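Dear student,

Catalase is added to honey to find out how much of its antibacterial power comes from peroxide. The enzyme destroys peroxide, and the lost activity is taken as the answer. Yet it can also blunt methylglyoxal, another antibacterial component, for reasons still unsettled. Peroxide's share then comes out too high.

Whenever we learn by taking something away, we risk crediting it with whatever else we removed. That brings me to your project.

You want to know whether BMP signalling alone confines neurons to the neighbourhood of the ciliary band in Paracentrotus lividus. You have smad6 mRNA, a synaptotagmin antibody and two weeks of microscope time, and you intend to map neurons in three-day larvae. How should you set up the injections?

Think of Smad6 as your catalase, BMP as the peroxide, and Nodal as the methylglyoxal. BMP holds back ciliary band identity dorsally, and Nodal does so ventrally. Smad6 can suppress the responses to both, probably because their Smad machinery is related. If neurons then appeared on every side, you might give BMP credit for Nodal's territory.

With honey, one estimates the unwanted effect separately. You can avoid yours, because Smad6 is selective at low doses. Below about 180 µg/ml, the band marker onecut/hnf6 spreads dorsally. Above about 220, Nodal targets are suppressed and it spreads throughout the ectoderm.

Begin with 100, 140, 170 and 260 µg/ml. Stain each group for dorsal msx, for ventral chordin at swimming blastula, and for onecut/hnf6 at gastrula. Losing msx isn't enough, since blocking either pathway does that. Raise larvae for your neuron maps from a group that has lost msx and kept chordin.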